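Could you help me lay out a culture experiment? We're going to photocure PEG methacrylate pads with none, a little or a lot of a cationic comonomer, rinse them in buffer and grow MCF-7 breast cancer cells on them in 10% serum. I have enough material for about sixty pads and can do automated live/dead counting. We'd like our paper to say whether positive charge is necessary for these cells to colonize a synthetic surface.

Spend half your pads on a second preparation, because rinsed pads alone can only show a charge effect for the material as prepared.

The reason comes from a neighboring system. On PEG diacrylate-crosslinked thiol–acrylate gels that are merely rinsed, one glioblastoma line in serum appears to need high charge. Once the cured gels are dialyzed and disinfected with ethanol, live counts on neutral gels at a week rise around tenfold and the highly charged gels lose their lead. The mechanism is unknown, and purifying the prepolymers doesn't prevent the problem. Whether your cells and methacrylate chemistry behave that way is an open question, which this plan tests.

1. Make all three formulations from sterile ingredients. Assign half of each, including the pads without comonomer, to rinsing only and half to treatment.
2. Put the cured treatment pads through several days of dialysis in water, followed by 1 hour in 70% ethanol. It is the combination that is known to work in the thiol–acrylate gels, and minimum times haven't been worked out.
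3. Wash every pad in PBS three times, then equilibrate it in medium at 37°C for 1 hour.
4. Schedule the work so that both halves are seeded in one run, with control wells of culture plastic.
5. Collect live and dead counts on days 3 and 7. Inspect the images too, since a count won't tell you whether cells have spread or rounded up.
6. Work out how far the charged pads exceed the neutral ones within each half. Judge recovery by that gap, since even in the glioblastoma case treated gels stay below plastic.

Should the charged pads stay ahead in both halves, write that the difference survives dialysis and ethanol, which is not proof that the pads contain no residues. Should the neutral pads catch up, write that charge is unnecessary for colonizing treated pads, and make treatment routine before any further comparison.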